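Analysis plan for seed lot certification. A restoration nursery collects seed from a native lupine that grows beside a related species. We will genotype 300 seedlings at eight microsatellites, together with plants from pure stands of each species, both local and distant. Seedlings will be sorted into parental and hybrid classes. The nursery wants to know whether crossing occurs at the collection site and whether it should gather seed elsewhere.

Hybrid calls alone will not disqualify the site, because coincidentally shared allele lengths can make NewHybrids flag around a tenth of pure individuals. Since that estimate has little backing across species, we will simulate pure seedlings from our references and obtain the miscalled fraction, f, under identical settings. We will suspect crossing only if calls exceed 300 × f beyond its uncertainty, agree with Structure (K = 2), and persist in subsets and with and without references. Flagged seedlings will remain putative hybrids until genome-wide SNPs confirm mixed ancestry.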